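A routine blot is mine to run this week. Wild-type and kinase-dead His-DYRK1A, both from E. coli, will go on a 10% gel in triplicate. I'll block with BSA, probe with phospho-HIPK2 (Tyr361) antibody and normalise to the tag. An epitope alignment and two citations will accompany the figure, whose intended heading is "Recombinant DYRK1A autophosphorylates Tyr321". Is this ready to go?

I'll try imagining the heading false. Would the picture change? My only negative sample loses every product of the enzyme's activity, whereas the heading singles out one. Anything that recognises any of those products would give the expected pattern, so the picture might not change at all.

Phosphate on other DYRK1A tyrosines could give me three convincing wild-type bands, and I'd attribute their whole intensity to the activation loop. The alignment and citations don't test this. In fact, the antibody recognises bacterially expressed Y321F too, probably because of those other tyrosines. As planned, the blot can show tyrosine autophosphorylation but cannot assign it to Tyr321.

To keep the heading, I need Y321F grown under matching conditions, and a different antibody that fails to detect it while a general phosphotyrosine blot shows it still autophosphorylating. Otherwise I need tandem mass spectrometry. For this week, I'll run the gel and, if only wild type reacts at equal loading, head it "Recombinant DYRK1A autophosphorylates on tyrosine". The legend will name the antibody, say that the residue isn't identified, and cite the Tyr321 mapping separately.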